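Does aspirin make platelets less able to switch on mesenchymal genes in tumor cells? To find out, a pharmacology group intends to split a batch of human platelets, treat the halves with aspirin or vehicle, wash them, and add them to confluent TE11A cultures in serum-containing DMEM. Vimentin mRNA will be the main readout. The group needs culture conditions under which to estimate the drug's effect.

Aspirin's effect is vehicle-platelet induction minus aspirin-platelet induction, so the vehicle response sets how much there is to lose. Plain DMEM leaves that response smaller than TE11A cells can give, and 2 mM EGTA enlarges it. The dose roughly matches DMEM's 1.8 mM calcium, which EGTA binds about one to one. Exceeding 3 mM almost erases induction. Other systems need a calcium-matched dose compared with none before being judged weak. Here, put 2 mM EGTA into both arms and their no-platelet controls, add platelets at once, and collect RNA after 18–20 hours.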